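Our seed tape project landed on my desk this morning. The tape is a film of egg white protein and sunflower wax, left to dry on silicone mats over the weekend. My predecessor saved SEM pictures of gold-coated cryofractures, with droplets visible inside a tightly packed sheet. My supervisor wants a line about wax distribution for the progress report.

Ordinarily I would see droplets and write "well dispersed," but fracture SEM chiefly shows contours and can leave waxy outer layers indistinguishable from protein. I don't know whether our tape has any, so I'll test it.

I'll repeat the batch with Sudan III in the wax, then compare its cross-sections with wax-free tape under a light microscope near 200×. Both faces need SEM too, including the one against the mat. Red bands plus droplets will go down as "partly stratified." My original phrase needs color all the way through and no surface buildup.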